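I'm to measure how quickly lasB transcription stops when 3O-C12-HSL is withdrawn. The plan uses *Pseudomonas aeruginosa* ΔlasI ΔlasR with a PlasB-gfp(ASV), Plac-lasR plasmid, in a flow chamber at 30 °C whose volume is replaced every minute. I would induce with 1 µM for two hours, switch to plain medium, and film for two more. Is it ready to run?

Leftover signal in the chamber is unlikely at that flow rate. However, I'm timing a process through an indicator whose own speed I've taken on trust. An engineered part relies on its host's machinery, so its advertised behaviour may not survive a move. If these cells clear tagged GFP slowly, I'll mistake old protein for continuing transcription. If they barely express the plasmid's receptor, I'll have nothing to time.

Both can happen in *P. aeruginosa*, though not every lab sees them. GFP(ASV) can have a six-hour half-life, and Plac-lasR can give no detectable activity, probably through a weak promoter.

So I'll switch to ΔlasI with native lasR, unless the double mutant proves inducible. I can't assume that 1 µM saturates, so I'll try log steps from 1 nM to at least 10 µM, find the plateau and fill in around the midpoint. Then I'll fit fluorescence decay in nutrient-free, signal-free buffer. The real run gets at least six hours of induction and an overnight washout, interpreted with both decay and growth dilution included.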